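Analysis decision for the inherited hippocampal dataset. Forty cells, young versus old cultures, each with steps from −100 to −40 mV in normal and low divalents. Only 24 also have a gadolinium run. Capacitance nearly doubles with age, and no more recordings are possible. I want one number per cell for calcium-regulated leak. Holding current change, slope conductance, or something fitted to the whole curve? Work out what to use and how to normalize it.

Use the difference current at −100 mV (low minus normal divalents), divided by capacitance, in pA/pF. Use traces without leak subtraction or baseline zeroing. Average the last 5 ms of the step, or if there is Ih, measure just after the capacitive transient settles.

Nearer rest, low divalents can recruit sodium window current if TTX was absent, and possibly an outward current that gadolinium also blocks. These would distort holding current, slope and whole-curve fits, so keep holding current and slope as cross-checks. Check for drift, and that chord conductance, ΔI/V assuming reversal at 0 mV, plateaus at the most negative steps at both ages. If it doesn't, report net current and leave the leak unresolved. Multiplying by 0.7 estimates leak at −70, but could err either way, since the current may not be all NALCN and NALCN may not be ohmic.

Use all 40 cells and call the measure low-divalent-induced current. The 24 gadolinium runs are your validation: report the fraction blocked at −100 at each age, remembering that gadolinium isn't specific for NALCN.

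Take each cell's capacitance from the integrated transient in normal divalents. Show absolute current and capacitance alongside density, because unchanged current in a cell twice the size looks like 50% downregulation. Plot current against capacitance within each age, and if they aren't roughly proportional, use capacitance as a covariate instead. Either way, include culture preparation as a random effect when comparing ages.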